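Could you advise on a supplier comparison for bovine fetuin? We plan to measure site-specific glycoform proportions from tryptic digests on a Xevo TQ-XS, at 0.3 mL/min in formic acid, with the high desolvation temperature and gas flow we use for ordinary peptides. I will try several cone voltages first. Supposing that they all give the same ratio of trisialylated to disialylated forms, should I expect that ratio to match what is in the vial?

A glycoform ratio comes from the ions that reach the analyzer after passing through a heated spray. Any glycopeptide that sheds a sialic acid on the way is recorded at a smaller glycoform's mass, although it keeps its parent's retention time. Your ratio could therefore be constant and still too low.

For the Lys-C Fc glycopeptide of IgG1 on the Xevo TQ-S, such fragmentation persists through ordinary cone and offset tuning. It falls with reduced desolvation temperature and gas flow, and less strongly with reduced capillary voltage. Your model, peptides and LC conditions differ, so find out which settings matter for you.

1. Select a trisialylated parent and make sure that its native disialylated counterpart elutes separately. Otherwise, use a pure standard of the parent.
2. Inject one digest three times at your present settings.
3. Inject it three times with only cone voltage and source offset lowered.
4. Restore those two, and inject it three times with desolvation temperature, gas flow and capillary voltage all lowered.
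5. In each run, measure the parent area P and the disialylated area D at the parent's retention time. Calculate F = D/(D + P).
6. Check the monosialylated and other smaller forms at that time, because F captures just one loss.

If F is high in all three conditions, suspect a coeluting native glycoform or changes that were too timid, and repeat with better separation or larger steps. If F and the other losses are already negligible, keep your present settings, provided that they suit the LC flow.

Otherwise, follow the response. If gentler heat, gas and capillary voltage reduce F, optimize them together while tracking parent signal. If lower cone and offset reduce it, lower them, and if they don't, set them for sensitivity. When both groups help, tune both before comparing suppliers.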